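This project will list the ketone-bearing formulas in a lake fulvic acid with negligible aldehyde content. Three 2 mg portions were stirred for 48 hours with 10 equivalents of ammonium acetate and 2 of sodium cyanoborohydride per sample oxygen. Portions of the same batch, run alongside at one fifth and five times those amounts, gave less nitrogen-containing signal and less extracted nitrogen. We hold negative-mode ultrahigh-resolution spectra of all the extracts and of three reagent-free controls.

Each ketone converted to a primary amine adds 1.0316 Da, so a labeled molecule appears at a predictable distance from its precursor. Such pairs can be undercounted when the reagent dose is untested, because too much reagent can weaken labeling of natural organic matter just as too little does. Here, both nitrogen measures were lower on either side of the working dose in the same batch. The dose is therefore suitable, and we will analyze the existing 10/2 spectra without further optimization.

1. We will confirm that the great majority of new formulas contain nitrogen.
2. We will search each precursor for partners heavier by one, two or three increments of 1.0316 Da.
3. We will accept a product when its product-to-precursor intensity ratio exceeds the control ratio multiplied by a threshold.
4. We will raise that threshold until comparisons between controls yield fewer than 1% as many detections as comparisons of treated samples with controls.

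Abundance will be reported as an approximate lower bound, since a remaining precursor peak may hold unreacted ketones as well as ketone-free isomers.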